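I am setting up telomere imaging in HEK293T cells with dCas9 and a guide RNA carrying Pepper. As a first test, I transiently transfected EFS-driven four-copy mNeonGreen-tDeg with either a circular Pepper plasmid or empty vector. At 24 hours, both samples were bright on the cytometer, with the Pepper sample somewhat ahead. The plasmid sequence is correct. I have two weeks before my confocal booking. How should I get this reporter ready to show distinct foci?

Spend most of that time on the promoter. Unbound reporter must be destroyed about as quickly as it is made, and EFS can apparently outrun degradation in these cells despite being weaker than full CMV. The leftover protein would obscure your foci, and microscope settings will not remove it.

1. Reclone the reporter under UbC and under miniCMV. Expect nearly dark controls from both, with UbC the likelier winner at around tenfold activation, against about twofold for EFS. Using less EFS plasmid might help, but would need its own test.

2. Transfect all three versions with and without circular Pepper, keeping aptamer expression comparable. Include untransfected cells, and measure at the time you plan to image.

3. Calculate activation as mean fluorescence with Pepper divided by mean fluorescence without it. Record whether you subtracted autofluorescence, since that raises the ratio. Select the highest ratio with a nearly dark control and usable brightness. Very low expression can cost you signal.

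4. Compare the selected reporter, without Pepper, with an untagged version under the same promoter. A working degron should remove roughly nine tenths of the fluorescence, and the proteasome inhibitor MG132 should bring some back. If the control still glows, compare transcripts by qRT-PCR and move to a weaker promoter.

5. If the signal is too faint, make each molecule brighter. A twelve-unit split-GFP design under miniCMV can give severalfold better contrast than four tandem proteins.

6. Add an N-terminal nuclear localization signal. It should preserve switching and make more telomeres detectable.

The promoter ranking has a narrow basis, namely four-copy reporters read a day after transient transfection, and overload has not been measured directly. Repeat the comparison if you change the reporter design, image later, switch cell type or make a stable line.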